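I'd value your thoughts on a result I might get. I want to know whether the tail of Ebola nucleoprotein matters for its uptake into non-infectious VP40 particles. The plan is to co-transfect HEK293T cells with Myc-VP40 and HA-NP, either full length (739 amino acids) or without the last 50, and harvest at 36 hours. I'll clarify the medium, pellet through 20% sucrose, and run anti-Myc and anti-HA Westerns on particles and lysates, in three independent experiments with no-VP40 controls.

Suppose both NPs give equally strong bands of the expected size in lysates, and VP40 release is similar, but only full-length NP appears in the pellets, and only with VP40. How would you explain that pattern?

My first reading is that NP needs its tail to be recruited into VP40 particles. Expression and budding are matched, and the no-VP40 control argues against NP pelleting by itself. Could the deletion just misfold the whole protein? The RNA-binding and oligomerisation core lies in roughly the first 450 residues and folds independently, separated from the C-terminal domain by a long disordered stretch. Losing 50 residues may well disrupt that small end domain, but that is still a local defect, and equally strong bands of the right size give no hint of wider instability. So I'd stay with the first reading: the C-terminal region is required for incorporation, plausibly through direct or indirect association with VP40.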